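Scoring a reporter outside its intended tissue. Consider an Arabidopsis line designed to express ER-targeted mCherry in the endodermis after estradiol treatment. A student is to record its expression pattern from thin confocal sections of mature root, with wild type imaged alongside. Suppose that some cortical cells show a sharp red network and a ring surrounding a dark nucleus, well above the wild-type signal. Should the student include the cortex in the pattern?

The student should include it. A reporter targeted to the endoplasmic reticulum outlines a network in the cytoplasm and also the nuclear envelope, which is continuous with the ER. A sharp network and a ring around a dark nucleus are therefore the ordinary appearance of an expressing cell.

Red cells beside an intended domain do sometimes mislead. One estradiol-inducible ER-mCherry cassette produces a halo in Arabidopsis roots, in which neighboring cells show weak, diffuse fluorescence in both nucleus and cytoplasm. Cells with only that appearance are left unassigned, and ER-targeted CFP is used to define the boundary. The halo, however, is not localized to the ER. These cortical cells have clear ER labeling, so the halo does not account for them. Nor does autofluorescence, since they are well above wild type.

Scoring proceeds in the normal way. The student identifies each labeled cell by its position, counts the positive cells in each layer, and keeps representative sections with the wild-type images. The line should be recorded as expressing in those cortical cells, regardless of its intended specificity.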